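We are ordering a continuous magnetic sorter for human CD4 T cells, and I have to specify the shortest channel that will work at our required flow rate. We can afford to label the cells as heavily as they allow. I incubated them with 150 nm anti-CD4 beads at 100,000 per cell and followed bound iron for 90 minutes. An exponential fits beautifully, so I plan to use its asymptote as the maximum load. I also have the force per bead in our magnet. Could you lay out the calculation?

Establish the maximum load before ordering, because channel length varies inversely with it. One incubation can flatten out two- to threefold below capacity, which would make your channel two or three times longer than necessary. This can happen with an excellent fit and about 95% of the beads unbound. Possibly only a small share of the beads attach well, and those get used up. The remedy is to keep replacing the suspension until the cells gain no more.

1. Set up parallel samples for one, two, three, four and five rounds, each containing a million cells in 100 µL of cold PBS with BSA. Duplicate the series with antigen-negative cells to track accumulating background.
2. Add your 100,000 beads per cell and incubate for 30 minutes at 4°C, mixing gently at 10-minute intervals.
3. Between rounds, pellet for 10 minutes at 300 × g, throw away the supernatant, resuspend, and give the same dose from the stock bottle.
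4. After each sample's last round, wash twice by centrifugation. Determine beads per cell by iron assay, using bead standards that include cells.
5. Find where background-corrected loading stops climbing, and call that load N. Budget for three rounds, but follow the measurements. If later rounds add nothing, your present asymptote is valid.
6. Run one extra sample with the same total dose and time in a single incubation. The evidence for replenishment covers few bead products, and this tells you whether yours needs the exchanges.

Now calculate the sideways drift speed as v = NF/(6πηR), where F is the force per bead, η is the viscosity and R is the cell radius. For a roughly uniform force, a deflection distance h and a mean flow speed u, the required length is approximately L = uh/v.

Allow a margin for cells carrying less than the mean, and check that the negative cells' load would not deflect them into the collection outlet. Use the same labelling schedule when you run the sorter.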